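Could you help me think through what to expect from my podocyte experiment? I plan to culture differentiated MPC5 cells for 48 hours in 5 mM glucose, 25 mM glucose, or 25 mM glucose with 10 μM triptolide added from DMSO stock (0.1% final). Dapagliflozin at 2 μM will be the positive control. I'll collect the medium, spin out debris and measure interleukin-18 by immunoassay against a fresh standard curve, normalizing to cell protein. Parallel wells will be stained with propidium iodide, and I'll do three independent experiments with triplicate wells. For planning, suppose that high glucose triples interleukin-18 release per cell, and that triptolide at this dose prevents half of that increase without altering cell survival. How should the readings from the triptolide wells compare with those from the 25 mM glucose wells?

If I set release in 5 mM glucose at 1, high glucose gives 3, and preventing half of the increase leaves 2. Now I imagine getting a misleading result despite a good standard curve, a working dapagliflozin control and normal propidium iodide staining. Where could it have come from?

I would look first at the protein denominator. Triptolide inhibits transcription, and 10 μM is a high dose, so living cells could contain less protein after 48 hours, inflating the normalized reading. To erase the effect, though, they would need a third less protein than the high-glucose cells. Differentiated podocytes barely divide and much of their protein turns over slowly, so with survival unchanged, as you stipulate, I expect a smaller gap. A loss of roughly 10 to 20% would move the ratio from 0.67 to between 0.74 and 0.83. Your protein measurements, set against cell counts in the stained wells, would reveal that.

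I also wonder about DMSO, which is only specified for the triptolide wells. It would have to suppress release by a third to mimic the effect, which is unlikely at 0.1%, although matching it across wells is easy.

On your assumptions, I expect the triptolide wells to read about two-thirds of the 25 mM glucose wells, or twice the 5 mM baseline. Any protein loss would make the reduction look somewhat smaller, but it is unlikely to remove it.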